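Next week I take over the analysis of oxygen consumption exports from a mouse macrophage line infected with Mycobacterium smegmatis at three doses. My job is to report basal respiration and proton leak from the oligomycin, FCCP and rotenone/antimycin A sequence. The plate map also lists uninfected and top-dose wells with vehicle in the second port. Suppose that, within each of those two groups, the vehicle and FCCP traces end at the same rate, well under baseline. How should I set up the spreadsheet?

I should subtract each well's own rate after rotenone/antimycin A, just as I normally would. One column will hold baseline minus that rate, which is basal respiration. Another will hold the post-oligomycin rate minus that rate, which is proton leak.

The case that would make me hesitate is heavy infection of human macrophages with live M. tuberculosis. There, earlier FCCP boosts the closing measurement enough to turn both results negative, and the background must come from matched wells that were never exposed to it.

The traces I am supposing settle that concern for this experiment. If FCCP were boosting the closing measurement, its wells would end above the vehicle wells. Instead they end together and below baseline, even at the highest bacterial dose. I would gain nothing by requesting new plates with vehicle wells at the two lower doses.

With those traces, I will do my routine checks for failed injections, apply the standard formulas to every dose, and compare each with the uninfected control.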